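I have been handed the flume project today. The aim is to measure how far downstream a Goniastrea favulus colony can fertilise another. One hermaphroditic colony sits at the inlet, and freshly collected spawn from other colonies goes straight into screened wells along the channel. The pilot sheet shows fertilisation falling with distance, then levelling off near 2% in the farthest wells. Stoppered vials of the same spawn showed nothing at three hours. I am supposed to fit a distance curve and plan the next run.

That flat tail bothers me. The eggs went in unwashed, with their own parent's sperm, and this species can self. I could get 2% without a single upstream sperm arriving, so subtracting the vials might turn selfing into apparent long-distance fertilisation.

Do the blank vials protect me? They do not, because selfing can start hours late. That delay is poorly documented, so I will stage embryos at three and six hours, with a vial and washed, sperm-free eggs for each mother.

Only offspring genotypes will identify the father, though. I need tissue from every adult, and embryos isolated by four cells and reared for about 36 hours. I will type several hundred SNPs and assign paternity with the mother among the candidates. Non-maternal alleles, beyond typing error, mean outcrossing. Purely maternal alleles with about half her heterozygosity indicate selfing.

At each distance I will multiply fertilisation by the outcrossed share, then fit the curve to those products. For now, I am labelling the pilot values as upper bounds, with a tail that could be entirely selfed.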